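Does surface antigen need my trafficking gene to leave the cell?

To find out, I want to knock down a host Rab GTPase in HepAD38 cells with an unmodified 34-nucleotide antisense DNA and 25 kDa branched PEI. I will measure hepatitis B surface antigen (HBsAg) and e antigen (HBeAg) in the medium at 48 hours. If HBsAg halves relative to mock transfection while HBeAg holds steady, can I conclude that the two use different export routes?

Best answer: You would see that very pattern with DNA that targets nothing. Complexes of branched PEI and unmodified 30–40-nucleotide DNA take away about half the HBsAg signal in HepAD38 medium, while HBeAg, viral RNA and viability hold steady. A mock with PEI alone misses this, as does naked oligo or PEI with a plasmid. Your proposed result would therefore say nothing yet about the Rab.

Move the antisense oligo into X-tremeGENE 9 or One-step DNA Transfecter, since neither produces that drop with short single-stranded DNA in these cells. Run a non-targeting 34-mer alongside it, confirm that the Rab is depleted, and compare secretion between those two conditions.

Where PEI is the only option, the first reference to try is PEI with an unmodified, non-targeting single strand of equal length, dose and carrier ratio. Keep the PEI-only wells so that you can measure that complex's own effect at 48 hours.

For a claim about export routes, I would buy the other reagent before starting.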